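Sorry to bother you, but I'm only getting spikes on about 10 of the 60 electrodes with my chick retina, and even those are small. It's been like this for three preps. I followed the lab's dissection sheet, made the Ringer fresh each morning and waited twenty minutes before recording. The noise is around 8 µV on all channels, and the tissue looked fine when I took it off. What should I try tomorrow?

My best bet is poor contact, usually from a film of vitreous between the retina and the electrodes. Your noise is normal, and healthy-looking tissue with a few small spikes fits cells sitting too far away.

Tomorrow, pull the clear gel off with fine forceps until nothing trails from the surface. Cut a piece about 3 mm across, away from the pecten and any folds. Round it off, since corners in chick retina tend to start spreading depression, a travelling wave that silences the cells. Lay it ganglion side down (the inner face of the cup). Wick away the fluid so it settles flat, gently add a harp or a weighted dialysis membrane, and refill immediately. Give it 40 minutes, as spikes often grow while it settles.

If the active electrodes are clustered, or spikes grow with slightly more weight, contact is the problem. If they start larger and then fade, suspect oxygen instead: gas the Ringer for 20 minutes beforehand, perfuse at 4 to 6 ml/min, and check for pH 7.4 and 32 to 35 °C in the bath. Try a flash too, since quiet cells may simply need driving.

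Should that fail, try a few minutes of hyaluronidase on the vitreous, and borrow an array that is working for someone else. If you are using embryos, check the age with a labmate, because young retina fires only in occasional bursts.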